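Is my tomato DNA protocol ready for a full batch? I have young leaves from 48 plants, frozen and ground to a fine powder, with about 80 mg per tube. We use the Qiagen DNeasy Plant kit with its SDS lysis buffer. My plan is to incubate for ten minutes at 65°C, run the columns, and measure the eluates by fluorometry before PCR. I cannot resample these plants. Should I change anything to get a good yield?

Go ahead as written, including the 65°C incubation. Heating can cost you DNA when young eudicot crop leaves go through the CTAB-based Norgen kit, perhaps because it extracts polysaccharides that interfere with column binding. Room-temperature lysis is the better starting point there. Your buffer, however, is based on SDS. Dropping the heat has no demonstrated benefit with DNeasy, and the limited evidence suggests it might even reduce recovery. Keep the powder frozen until the buffer goes in, follow the handbook, and dilute each eluate for PCR from its own fluorometer reading.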